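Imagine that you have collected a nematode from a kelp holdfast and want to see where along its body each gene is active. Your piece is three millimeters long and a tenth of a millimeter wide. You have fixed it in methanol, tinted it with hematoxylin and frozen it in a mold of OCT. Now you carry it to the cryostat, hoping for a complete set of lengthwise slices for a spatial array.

Your instinct is to line up the block. But the worm inside may be slanted, and at two degrees, no slice contains all of its length. So first cut plain OCT flat on the chuck. Keep that head angle and chuck rotation. Dig out your worm, cold and clean, lay it fully against that surface, add chilled OCT and freeze immediately. Now the animal itself lies parallel to the blade's path. The evidence that RNA tolerates this is slim, so compare its integrity in spare worms prepared both ways.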